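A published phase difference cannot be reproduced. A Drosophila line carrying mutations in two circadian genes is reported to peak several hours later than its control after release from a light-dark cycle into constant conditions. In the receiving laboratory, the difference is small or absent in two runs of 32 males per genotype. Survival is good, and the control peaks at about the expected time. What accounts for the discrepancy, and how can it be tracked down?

The likeliest cause is a protocol difference that affects the mutant but not the control. Double clock mutants often entrain weakly, so a correctly timed control does not show that conditions match. In order, I would consider these:

- Entrainment or lighting may differ. Obtain the authors' actual intensity, lamp type, number of LD days, temperature, rearing schedule and fly age, and match them. Log conditions at the monitors, checking for light leaks and temperature cycles. If the line lacks both CRY and PDF signalling and is released into constant light, brighter light can remove or reverse a delay, so compare genotypes at roughly 30, 300 and 1,000 lux.
- Phase may be scored differently. Match the reference time, peak definition and day scored, since a one-hour period difference adds up to four hours by day four. Check individual actograms for double bouts or weak rhythms.
- The stock may have changed. Genotype both mutations in individual flies and look for floating balancers. Background modifiers, including the ls-tim and s-tim variants that affect light sensitivity, may call for fresh stock or backcrossing.

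The quickest start is to exchange raw files and genotype the flies in the same week. If the discrepancy survives both, run freshly supplied mutants and controls beside the local stocks under the original protocol. If only the fresh flies show the delay, the stock is responsible, and if both do, it was the protocol. If neither does, ask the original laboratory to repeat it, since the effect may be narrower or smaller than reported.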